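When the estimator decides the direction of a period change

In weak circadian reporter rhythms analyzed over three cycles, the same treatment can appear to shorten or lengthen the period, depending on how you measure it. In MCF7 Bmal1:luc cells given 50 μM nobiletin, troughs and rising crossings indicate shortening, falling crossings indicate lengthening, and peaks and cosine fitting show no significant change. Trusting one estimator's p-value could therefore lead you to report a direction that another contradicts.

One possible explanation is that the waveform changes between cycles, moving each marker differently. Another is that some comparison traces have no reliable rhythm, so their markers follow noise. Neither is established.

For weak rhythms, compare estimators. This is a workable way to expose a conflict, though it isn't shown to give more accurate periods than a cosine fit alone.

First, remove an exponential trend from each raw trace and apply an FFT-based rhythmicity test at p < 0.05. Report the fraction passing in each group.

Next, return to the raw traces, subtract a 24-hour moving average and smooth over 3 hours. Estimate each period five ways over hours 24 to 96. Fit a damped cosine, and calculate mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. For each estimator, test the treated-minus-vehicle difference with 10,000 label permutations and a Bonferroni correction. Report all five differences without averaging them.

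If significant differences oppose each other, repeat with only the rhythmic traces. Compare signs and sizes, since having fewer traces can itself erase significance. If directions now agree, report both analyses and treat any effect as tentative. If the conflict persists, try another reporter, or analyze more cycles if the rhythm lasts. Neither result identifies the cause, because filtering may remove changing waveforms and keep noisy traces.

The reversal is known for one combination of cell line, reporter, drug, dose and de-trending method. No significant reversal appears with Per2:luc in MCF7, or with either reporter in strongly rhythmic U2OS cells. When both groups have strong, regular rhythms, one prespecified cosine fit is enough. One estimator also gives the direction when shallow but clearly rhythmic traces drift steadily apart over many cycles, far beyond the error in locating markers.

Otherwise, report a direction when both groups are reliably rhythmic and several estimators significantly agree, with none significantly opposed. If only one shows an effect, call it tentative. If none does, report no detected change. If significant effects remain opposed, or either group lacks a reliable rhythm, call the period effect unresolved and claim no direction.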